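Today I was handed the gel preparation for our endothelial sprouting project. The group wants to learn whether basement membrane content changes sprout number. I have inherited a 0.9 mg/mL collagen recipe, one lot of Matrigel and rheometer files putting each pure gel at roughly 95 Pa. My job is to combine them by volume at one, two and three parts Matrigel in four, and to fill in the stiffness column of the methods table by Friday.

Copying 95 Pa down that column would probably overstate two entries. Mixing dilutes both networks and leaves collagen less connected, which can outweigh any reinforcement. I expect stiffness to hold at one-quarter Matrigel and drop below both pure gels at half and three-quarters. That pattern is not widely verified, so I will measure each blend in triplicate, reading G′ at 1 Hz and 1% strain after 30 minutes on the rheometer at 37 °C. Wherever it drops, I cannot attribute a change in sprouting to composition alone.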